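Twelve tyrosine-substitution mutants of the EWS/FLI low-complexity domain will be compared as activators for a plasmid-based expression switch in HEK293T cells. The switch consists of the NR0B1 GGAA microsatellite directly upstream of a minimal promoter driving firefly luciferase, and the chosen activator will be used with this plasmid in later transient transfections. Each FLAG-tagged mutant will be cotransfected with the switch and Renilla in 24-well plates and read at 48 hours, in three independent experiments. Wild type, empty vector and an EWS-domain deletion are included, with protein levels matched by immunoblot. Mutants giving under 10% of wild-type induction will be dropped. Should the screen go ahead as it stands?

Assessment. The screen has to identify activators that work on this plasmid in transiently transfected HEK293T cells. The strongest objection to a reporter assay for EWS/FLI is that plasmids do not reproduce native chromatin. Tyrosines in the low-complexity domain support self-association and recruitment of remodelling complexes, so a mutant could drive an accessible, multicopy template yet fail to open a genomic GGAA microsatellite. That would undermine a claim about endogenous targets or an integrated switch. Here, however, the later application uses the same plasmid and delivery method, so activity on that template is precisely the property being selected.

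Tyrosine substitutions could also change protein abundance, making a poorly expressed mutant appear inactive, and cooperative assembly on the repeats would magnify such differences. Matching levels by immunoblot addresses this, and the FLAG epitope is independent of the substituted residues. Endogenous EWSR1 might associate with partly disabled domains and lend them activity, but it will be equally available when the switch is used, so any assistance counts towards real performance.

The 10% threshold would be unreliable if wild-type induction barely cleared background. The NR0B1 microsatellite is a strongly responsive element, HEK293T cells lack the fusion, and a minimal promoter should keep basal output low. Empty vector and the EWS-domain deletion will show the floor directly, including any contribution from the FLI portion. A strong activator could shift Renilla expression somewhat by competing for cofactors, but that would be visible in the raw readings already collected and is unlikely to turn a useful activator into one scoring below a tenth of wild type. Three independent experiments are adequate for so coarse a cut, and a mutant near the boundary would hardly be the final choice anyway.

None of these mechanisms opens a meaningful gap between what is measured and what is needed. The screen should go ahead as it stands, with high confidence that the mutants retained will be the appropriate candidates for the transient expression switch.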